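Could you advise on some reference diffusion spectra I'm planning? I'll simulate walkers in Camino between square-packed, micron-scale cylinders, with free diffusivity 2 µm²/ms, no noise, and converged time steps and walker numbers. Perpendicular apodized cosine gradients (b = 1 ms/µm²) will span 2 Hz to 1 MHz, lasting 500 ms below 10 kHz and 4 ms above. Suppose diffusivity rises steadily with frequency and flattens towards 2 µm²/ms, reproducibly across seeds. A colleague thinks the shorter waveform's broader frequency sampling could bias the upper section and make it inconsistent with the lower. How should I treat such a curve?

I'd start by comparing the bandwidth with the scale over which the spectrum changes. A 4 ms waveform samples a band roughly 250 Hz wide, against 2 Hz for 500 ms. At the 10 kHz join, that is 40 cycles and a relative width of about 2.5%, falling to 0.025% at 1 MHz.

For a radius of about 1 µm, I estimate the main transition at around 1 kHz. Above 10 kHz, I therefore expect a smooth approach to free diffusion, with the deficit shrinking roughly as the inverse square root of frequency. Appreciable bias would require strong curvature within a few hundred hertz, which this geometry doesn't provide. Averaging across the main lobe largely cancels the slope, and apodization limits the tails, so I'd expect a mismatch of roughly a percent at most, probably much less.

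I also check whether the plateau makes sense. At 1 MHz, the relevant diffusion length is roughly 0.02 µm, so few walkers feel a wall, and diffusivity should sit within a few percent of 2 µm²/ms.

I would treat the curve as one consistent reference spectrum, with no correction at the join. Running both durations at 10 kHz would demonstrate the agreement for your colleague.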